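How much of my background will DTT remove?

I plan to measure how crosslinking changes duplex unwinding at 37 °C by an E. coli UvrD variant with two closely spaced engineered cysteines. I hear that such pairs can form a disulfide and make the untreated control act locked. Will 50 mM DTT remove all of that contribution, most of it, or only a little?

Best answer: You can't assign a fraction in advance. Geobacillus stearothermophilus PcrA N187C/L409C does lock through a spontaneous disulfide, driving amplification in 10 mM DTT and needing over roughly 50 mM for inhibition. That threshold concerns amplification near 65 °C and doesn't promise complete reduction of UvrD.

Provisionally treat your control as partly locked. Assay untreated and bismaleimide-crosslinked aliquots of one preparation, at equal limiting concentrations, in 0, 10, 50 and 100 mM fresh DTT. Work at the dose that most inhibits the untreated protein while sparing the crosslinked one.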